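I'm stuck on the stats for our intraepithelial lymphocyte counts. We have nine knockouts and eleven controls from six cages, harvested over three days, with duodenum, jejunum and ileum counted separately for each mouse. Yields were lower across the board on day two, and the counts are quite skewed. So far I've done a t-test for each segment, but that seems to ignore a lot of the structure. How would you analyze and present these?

I'd fit one mixed model to the log counts, with genotype, segment, their interaction and harvest day as fixed effects, and mouse nested within cage as random effects. In R, that's lmer(log(count) ~ genotype * segment + factor(day) + (1|cage/mouse)). Use emmeans for knockout/control ratios per segment, with 95% confidence intervals and Holm-adjusted p-values. For small counts with zeros, use a negative binomial mixed model instead.

First tabulate genotype against day and cage. Keep day two, but remember that adjustment relies on both genotypes sharing harvest days. If genotypes were housed separately, your replication is closer to six cages than twenty mice.

Plot every mouse on a log axis, with one panel per segment, color for genotype and shape for day, and put the estimated fold changes alongside.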